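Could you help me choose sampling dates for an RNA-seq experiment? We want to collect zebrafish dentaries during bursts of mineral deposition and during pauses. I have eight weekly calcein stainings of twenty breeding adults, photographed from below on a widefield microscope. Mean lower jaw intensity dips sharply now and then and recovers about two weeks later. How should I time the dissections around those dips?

First establish whether the dips come from bone. Your jaw outline includes breeding tubercles, skin spikes whose dead, keratinized caps take up calcein. Shedding removes that signal within a day, often after spawning, and staining returns in 7–14 days. You could end up sorting your RNA samples by skin turnover.

1. Align each fish's images and mark every area that held tubercles in any week. Inspect the fish in reflected light to catch unstained ones.
2. Exclude those areas and their surrounding glow from all eight sessions. Place bone and background regions outside them.
3. Recalculate F = (mean bone − mean background) / mean fluorescent reference. Uptake is poststaining F minus prestaining F. If you lack these images, collect them in a new run.
4. Plot uptake alongside tubercle brightness and spawning dates.

Schedule dissections only around changes that survive exclusion and do not follow the tubercles. Their share of jaw fluorescence is unknown, so check the label's location in a few cryosections before paying for sequencing.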